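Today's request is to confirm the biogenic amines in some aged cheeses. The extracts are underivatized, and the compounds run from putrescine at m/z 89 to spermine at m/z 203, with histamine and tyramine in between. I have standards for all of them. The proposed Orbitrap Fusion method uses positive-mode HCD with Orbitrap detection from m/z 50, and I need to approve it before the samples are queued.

Fusion HCD fragments can fade above roughly five times the first mass, so a start of 50 serves up to about 250. With larger precursors I would begin near 85 and record the light fragments separately, after checking with a heavy standard, since reports from other labs conflict.

My heaviest precursor is 203, though, so all its fragments fit. Raising the start would only discard useful ions, such as putrescine's 72. I'll approve 50, just as I would on a Q Exactive, and match against the standards as usual.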